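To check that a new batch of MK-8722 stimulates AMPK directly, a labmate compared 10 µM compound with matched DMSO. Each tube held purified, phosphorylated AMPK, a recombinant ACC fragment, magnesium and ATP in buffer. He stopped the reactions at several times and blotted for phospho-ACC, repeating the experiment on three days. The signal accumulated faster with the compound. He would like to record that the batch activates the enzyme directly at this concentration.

His reading is right. A dose of 10 µM causes trouble in living cells, where MK-8722 can impair mitochondria, raise AMP and activate AMPK by a second route. These tubes contain purified proteins in buffer. There is no respiration to inhibit, so that route is absent and the ordinary comparison with vehicle answers his question.

He can finish the analysis in the usual way.

1. Confirm from the bench record that paired tubes received the same amounts of enzyme, substrate, ATP and DMSO, ideally with the shared reagents coming from one master mix.
2. Quantify the phospho-ACC bands from unsaturated images within the linear range of detection. Subtract local background and normalise each band to the total ACC fragment in its lane.
3. Check that the starting substrate gives little signal, using a time-zero sample or a reaction without enzyme.
4. Plot normalised signal against time for each condition. Fit a straight line to the early portion, before the reaction begins to level off, and take its slope as the initial rate.
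5. For each day, calculate fold activation as the rate with compound divided by the rate with DMSO, using samples from the same blot.
6. Report all three ratios with their mean and spread. Treat the days as the replicates, since time points from one reaction are not independent.
7. Record the batch, its concentration, the ATP concentration and the enzyme preparation, including its isoforms and any tags, so that the next batch can be checked under matching conditions.

A single concentration does not give an EC50, but he has not claimed one. He has no need to repeat the work at a lower dose. He can enter the measured fold activation and state that this batch directly stimulates purified AMPK at 10 µM.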